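Taking most of an activity away can leave enough to do the job. I've been reading about sugar isomers made with an interconverting enzyme, which is filtered out before a second enzyme is tested. Several isomers can vanish although only one is accepted, probably because traces pass the filter and keep replenishing it. A supposedly absent catalyst still shapes the result.

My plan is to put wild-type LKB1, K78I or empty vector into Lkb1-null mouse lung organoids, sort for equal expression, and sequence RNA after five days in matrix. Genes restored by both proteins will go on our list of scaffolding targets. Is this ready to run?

Not while an unmeasured disabling step defines "no catalysis", since any remnant could drive a sensitive output. The mutation is my filter, and restored genes are the vanishing isomers. I'd credit scaffolding with catalytic work. Unlike carryover, though, this activity can't be cleaned away, because it belongs to the protein itself.

K78I reportedly retains about 10% activity. In colorectal tumours it restores near-normal transcription and anti-PD-1 sensitivity without slowing growth, probably reflecting different thresholds. In lung organoids that's only a suspicion, so I'll add inactive D194A at matched levels and check phospho-AMPK with a blot sensitive below 10% of normal. Only genes that D194A also restores go on the list.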